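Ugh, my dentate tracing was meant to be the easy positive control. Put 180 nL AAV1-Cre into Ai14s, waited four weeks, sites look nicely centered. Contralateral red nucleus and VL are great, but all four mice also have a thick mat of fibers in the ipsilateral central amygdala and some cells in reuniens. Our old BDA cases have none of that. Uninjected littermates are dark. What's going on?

My best bet is that virus has infected the ipsilateral parabrachial nucleus, which projects to central amygdala and reuniens. In Ai14, a trace of Cre fills a whole neuron permanently, so those fibers needn't come from dentate. There are two likely routes.

1. The injection spread, probably along the superior cerebellar peduncle, which the parabrachial nucleus surrounds. Fluid follows white matter, so this can happen in every mouse despite centered sites. Smaller, slower injections help here.
2. The virus traveled along connections. Unlike BDA, high-titer AAV1-Cre crosses synapses anterogradely, labeling recipient cells and their axons. It also travels retrogradely. Here the fix is a different vector.

Check your existing pontine sections through the whole parabrachial nucleus, including its external lateral part. Either route can label somata there, so immunostain for Cre and compare with the injection core and VL at identical settings. As a rough guide, core-like brightness or a trail of cells from the injection favors spread. Exclude mice with substantial parabrachial infection from mapping, and treat amygdala and reuniens as unresolved unless retrograde tracing confirms them. Your red nucleus and VL labeling still stands.

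For the positive control, I'd inject 40 to 60 nL of AAV5-hSyn-EGFP at about 20 nL/min into dorsal dentate, away from the peduncle, leave the pipette for ten minutes, and wait three weeks. BDA remains a good fallback. If you want transsynaptic labeling, keep AAV1-Cre but use that smaller volume and mix in the EGFP virus to mark the actual site. Still check for parabrachial infection, since traces are hard to avoid.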